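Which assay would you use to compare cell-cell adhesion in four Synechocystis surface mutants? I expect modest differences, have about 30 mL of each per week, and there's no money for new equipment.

I'd use a quantitative settling assay, backed up by microscopy of the same samples. It needs only a spectrophotometer and uses little enough culture to allow the replication that modest differences demand.

1. Grow the mutants and their own parental wild type side by side, since Synechocystis substrains differ in piliation and aggregation. Harvest at the same growth stage, around OD730 0.6 to 0.8.
2. Adjust to OD730 0.5 with BG-11. Avoid hard spinning or vortexing beforehand, which can shear pili.
3. Put 5 mL into each of three identical tubes per strain, invert gently, and take a starting sample. This leaves about half your culture for microscopy and follow-up.
4. Stand the tubes at a constant temperature in dim, even light. Sample 200 µL from a marked depth at 1, 2, 4, 6 and 24 hours, and read in a plate reader or dilute consistently for a cuvette.
5. Calculate the percentage of starting OD lost. At the end, mix thoroughly and read again to check for growth.
6. Use the first week to choose a time when wild type is partly settled, then repeat with independent cultures over four to six weeks. Average the tubes and compare strains with week as a blocking factor.

Settling also depends on cell size and piliation, so photograph about ten random fields per coded sample, loading with a cut pipette tip. Measure single-cell diameter and the fraction of cell area in clumps using Fiji. Count only groups of more than four cells as clumps, because dividing doublets are common.

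If hardly anything settles, shake 3 mL samples gently in six-well plates for a few hours and make clump size your main readout. If you can use a flow cytometer for free, it is better for detecting very small aggregates, although it can break fragile ones. I'd skip crystal violet staining here, because it mainly reflects attachment to a surface.

If the strains still look alike, they may differ only once packed together. Pellet 5 mL (try 3,200 × g for five minutes), gently roll the intact pellets in their supernatant, and follow the liquid's OD730 for two hours. A slower rise suggests stronger cohesion, provided total OD matches after full resuspension. For Synechocystis, you'll need to tune the spin and timing until wild type disperses gradually.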